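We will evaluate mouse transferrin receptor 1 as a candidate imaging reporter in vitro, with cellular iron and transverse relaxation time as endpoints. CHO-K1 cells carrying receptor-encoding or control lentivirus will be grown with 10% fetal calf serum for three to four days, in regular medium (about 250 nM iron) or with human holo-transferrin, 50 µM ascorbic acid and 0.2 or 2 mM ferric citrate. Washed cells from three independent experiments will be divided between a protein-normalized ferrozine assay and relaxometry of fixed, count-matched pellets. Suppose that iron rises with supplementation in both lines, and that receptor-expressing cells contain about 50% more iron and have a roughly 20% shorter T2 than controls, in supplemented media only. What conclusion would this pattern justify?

Your added iron has several possible destinations. Some enters on human transferrin, which the mouse receptor binds well. Some enters independently of transferrin, helped by ascorbate reduction, and this route, along with the hamster receptor, explains why the controls load too.

Some could also form ferric aggregates that survive washing on cell surfaces, especially at 2 mM, and count in both assays. However, both lines see the same medium. To create your difference, deposits would have to be at least 50% greater on receptor-expressing cells, and there is little reason to expect that. A shared deposit would more likely dilute the relative gain.

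After you split the samples, fixation can leach some iron, and both fixation and pellet packing affect T2. Matched handling should affect the lines similarly, though, and an inherent difference in cell size or packing should also appear in regular medium, where you see none. The protein-normalized iron measurement independently agrees with the count-matched relaxometry. The sizes are compatible too: a 20% shorter T2 means a 25% higher relaxation rate, which is reasonable for 50% more iron when part of the relaxation is unrelated to iron.

You could conclude that mouse transferrin receptor 1 expression modestly increases cell-associated iron and shortens T2 in CHO-K1 cells when the iron supplement is supplied, with no detectable benefit in regular medium. That supports it as a supplementation-dependent candidate reporter in vitro. It does not identify which supplement component is limiting, or establish useful contrast at the iron supply available in vivo.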